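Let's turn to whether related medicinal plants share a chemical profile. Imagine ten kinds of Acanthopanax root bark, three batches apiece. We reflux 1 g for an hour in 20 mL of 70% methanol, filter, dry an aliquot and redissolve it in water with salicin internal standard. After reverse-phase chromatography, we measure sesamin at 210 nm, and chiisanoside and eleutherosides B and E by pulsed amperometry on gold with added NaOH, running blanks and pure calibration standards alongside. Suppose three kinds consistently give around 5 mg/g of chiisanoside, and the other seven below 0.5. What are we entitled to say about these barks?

The step I would look at first is redissolving the dried extract in water, because salicin added at that point cannot report material left on the vessel wall. Chiisanoside carries three sugars, and 5 mg/g corresponds to only about 0.25 mg/mL at the original extract volume. Some loss is possible, but creating your split would require roughly 90% loss in seven barks and little in the other three, batch after batch. That is unlikely, and a simple solubility ceiling would compress the difference. Sesamin is another matter, since it is barely soluble in water and could read low in every bark.

Amperometry also responds to other glycosides, so a coeluting compound could inflate the chiisanoside peak. It would have to supply most of that peak in all three high kinds to erase the contrast. Chiisanoside is a known constituent of this genus, so a retention match to the standard makes it the likeliest explanation, although mass spectrometry would firm up the identity. Ordinary detector drift is far too small to explain a tenfold gap with standards and salicin alongside.

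You are entitled to say that these barks do not share a uniform chemical profile: in the batches sampled, three kinds are rich in extractable chiisanoside and seven contain at least roughly tenfold less. That makes it a useful candidate marker for the two groups. It doesn't show that the seven lack it, that the difference is genetic, or that medicinal effects differ. Before interpreting the sesamin values, measure them directly in the methanolic extract, but the chiisanoside conclusion stands.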